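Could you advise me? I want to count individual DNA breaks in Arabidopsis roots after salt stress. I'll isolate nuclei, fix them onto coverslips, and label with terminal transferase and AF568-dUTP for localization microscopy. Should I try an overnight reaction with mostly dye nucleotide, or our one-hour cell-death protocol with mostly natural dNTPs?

The usual concern with plants is getting enzyme through the wall, but isolating the nuclei takes care of that.

I would look at the mixture of detectable and undetectable contenders for one site. A strong contender can keep a weak one out altogether. Something similar happens in mass spectrometry searches, where each spectrum gets one best match, and incorrect database entries can push out the true peptide.

Your dye nucleotide is probably the weak contender, since the transferase appears to add natural dNTPs much faster. Tails made solely of those would be invisible, and salt would seem to break less DNA than it does.

Try the overnight reaction. In cultured cells, cell-death conditions miss individual breaks, and I suspect that plant nuclei will behave similarly. Begin with 50 µM AF568-dUTP and 10 µM total dNTPs for 12 hours at 37 °C, in a dark, humid box. To settle it, split one batch of damaged nuclei and vary dNTPs and time with the dye unchanged. If I'm right, extra dNTPs or less time should lower the counts. Work where background-subtracted counts stop rising and a control without enzyme remains low.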